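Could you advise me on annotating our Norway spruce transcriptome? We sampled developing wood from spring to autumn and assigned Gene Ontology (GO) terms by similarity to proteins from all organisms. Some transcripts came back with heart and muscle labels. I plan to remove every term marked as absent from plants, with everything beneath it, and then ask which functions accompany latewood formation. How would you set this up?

That deletion would cost you real wood biology, because some curated plant terms descend from or regulate terms marked as non-plant. Regulation of vasculature development is one.

Instead, collect experimentally supported terms from all green plants, add plant-only terms, and include every ancestor. Read the annotations behind each taxon conflict, keep real plant processes, reject apparent predictions carrying manual evidence codes, and recompute the ancestors. Replace each spruce label outside this set with the most specific allowed ancestor on every upward path. Save the originals and treat the replacements as hypotheses.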